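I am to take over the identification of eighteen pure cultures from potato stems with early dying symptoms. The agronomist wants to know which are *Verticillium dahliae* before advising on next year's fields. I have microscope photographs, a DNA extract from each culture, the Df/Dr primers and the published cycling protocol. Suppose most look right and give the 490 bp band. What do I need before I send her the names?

Ordinarily I would accept the right appearance plus the right band, but that can misname an isolate. *Gibellulopsis nigrescens* can pass on morphology and give the same 490 bp product. This is known from one laboratory using the protocol I have, and it could reflect either cross-priming or traces of *V. dahliae* DNA or amplicon. I need to see what happens on my own bench.

First, I will extract fresh DNA from two or three authenticated *G. nigrescens* isolates. I will test each at my highest routine template amount and at a tenth of that, with *V. dahliae*, extraction blanks and no-template controls.

If an unexpected band appears, I will sequence it. A *V. dahliae* sequence would suggest contamination, so I would decontaminate, repurify and re-extract. A *Gibellulopsis* sequence would show cross-priming. I would try higher stringency first, then retest to see whether it helped.

Next, I will screen the potato extracts with known *G. nigrescens* DNA in the same run.

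The step that matters most is ITS. I will amplify it with ITS1/ITS4 in 20 µL, using 0.5 µM of each primer, 2 mM MgCl₂ and 5 µL of template diluted 1:49. After Sanger sequencing, I will align the reads with trusted references, trim them to equal length and build a tree rooted on *G. nigrescens* NR_149327. That separates the genera. Copying the top BLAST hit won't do, as it can call *V. dahliae* "*V. longisporum*". I should budget for repeating the occasional unusable read.

For future unknowns, every positive needs ITS as long as any of my *G. nigrescens* isolates amplifies. If only *V. dahliae* amplifies, I can keep the screen and reserve sequencing for atypical isolates and names that will be published, deposited or acted on.

The agronomist will act on these names, so I will sequence all the positives before sending her the list.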